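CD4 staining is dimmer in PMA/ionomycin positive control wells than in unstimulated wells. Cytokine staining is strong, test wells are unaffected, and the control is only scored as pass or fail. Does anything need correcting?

No, nothing needs correcting. PMA activates protein kinase C, which makes T cells internalise and degrade CD4, so dimmer staining in those wells is expected. Strong cytokine staining shows that the cells can respond and that the secretion block, permeabilisation and cytokine antibodies worked, which is all a pass/fail control needs to show.

If the dim cells slip outside your usual CD4 gate, score the control on total CD3-positive cells, or on CD3-positive, CD8-negative cells if CD8 is in the panel. Keep the gates for your test and unstimulated wells as they are.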